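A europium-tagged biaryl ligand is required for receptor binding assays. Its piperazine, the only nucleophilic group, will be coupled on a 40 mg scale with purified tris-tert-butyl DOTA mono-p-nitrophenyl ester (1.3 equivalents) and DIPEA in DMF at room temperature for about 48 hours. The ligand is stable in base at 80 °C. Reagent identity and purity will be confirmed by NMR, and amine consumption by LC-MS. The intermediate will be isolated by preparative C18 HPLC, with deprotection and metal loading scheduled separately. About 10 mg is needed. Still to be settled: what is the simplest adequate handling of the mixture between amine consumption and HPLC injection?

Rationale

Once the amine is consumed, the mixture should contain the protected conjugate, p-nitrophenol, DIPEA, DMF and up to about 0.3 equivalents of active ester or its hydrolysis product. The handling depends on whether any of these can damage the conjugate or pass for it during purification.

Loss of the amine signal could in principle reflect decomposition or ion suppression. However, the ligand tolerates hot base, the reagent will have been verified, and the same LC-MS run will show the conjugate mass, possibly as its sodium adduct. With only one nucleophilic site, further acylation is not a credible complication, so leftover ester needs no quench to protect the product.

Co-elution matters more, because a stray DOTA species could later bind europium and contribute label without receptor affinity. The unreacted ester is lipophilic and might run near the conjugate, but the two differ in mass, and the monitoring chromatogram will already show their separation. Nitrophenol is likewise recognisable by its absorbance near 320 nm in acid. Since 40 mg of ligand should yield several times the required 10 mg, overlapping fractions can simply be discarded. Destroying the ester with hot base offers little benefit, and the ligand's stability at 80 °C does not extend to the newly attached tert-butyl esters. Extraction would add transfers and risk losing an amphiphilic product.

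The remaining consideration is compatibility with the column. A small DMF volume is acceptable after dilution, and mild acidification neutralises the DIPEA. Brief exposure to dilute acid at room temperature should leave the tert-butyl groups intact, and they are due for removal anyway.

The mixture will therefore be diluted with water and acetonitrile containing enough formic or acetic acid to make it mildly acidic, keeping sufficient organic solvent for a clear solution, then filtered and injected directly. This is very likely to be adequate, with no separate quench, extraction or evaporation needed before preparative HPLC.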